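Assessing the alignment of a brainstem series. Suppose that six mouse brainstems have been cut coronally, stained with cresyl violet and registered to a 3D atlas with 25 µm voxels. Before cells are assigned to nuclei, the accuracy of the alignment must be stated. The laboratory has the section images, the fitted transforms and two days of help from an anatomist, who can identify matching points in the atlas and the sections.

The distance between her paired points after registration, called target registration error (TRE), includes her own error, which can be several times the algorithm's. Marking twice will not expose a consistently wrong spot or section. Part of her time must therefore go to a stack whose true mapping, G, is known.

Have her define about 20 well-spread atlas landmarks. Reslice the atlas at your usual oblique angle and spacing. Rotate, shift and warp each slice realistically, alter the contrast, and save every transform. Register this stack with unchanged settings to obtain T. She then marks the unregistered stack and the real series blind, choosing sections herself.

For atlas landmark a, true stack position s and her mark h, calculate these 3D distances and multiply by voxel size:

- Annotator error is |G(h) − a|.
- Algorithm error is |T(s) − G(s)|.
- Combined TRE is |T(h) − a|.

Report all three beside each brainstem's TRE, labelled as combined error. Real TRE close to annotator error probably marks the limit of her accuracy. Simulated algorithm error is optimistic, because the stack shares the atlas's anatomy.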